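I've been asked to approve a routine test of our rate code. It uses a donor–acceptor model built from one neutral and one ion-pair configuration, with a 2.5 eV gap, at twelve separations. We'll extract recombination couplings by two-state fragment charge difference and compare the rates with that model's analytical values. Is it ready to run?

A fixed state count makes me pause, since a wrong constraint pushes error into whatever remains adjustable. Freezing a cell family tree and refitting its dates can inflate growth estimates, possibly because misplaced cells force divisions early.

In real complexes, pairwise recombination couplings can be 30 to 100 times too large despite a wide gap, probably because local excitations mix in. Labs disagree on this, so I'd check it for a molecule with crowded states.

But that takes a third state, and this model has only two configurations. The pair is the entire space, and our reference values come from the same model, so nothing has been omitted. I'll approve all twelve separations as written.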